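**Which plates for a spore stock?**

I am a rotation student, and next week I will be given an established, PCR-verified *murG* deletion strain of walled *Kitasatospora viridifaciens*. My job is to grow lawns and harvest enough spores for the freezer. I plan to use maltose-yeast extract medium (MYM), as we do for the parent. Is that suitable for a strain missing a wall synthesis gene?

Yes, MYM is suitable. The medium causes trouble when you are making this mutant: selection on MYM yields no *murG* deletions, so they are recovered on high-sucrose L-phase medium (LPMA) and transferred afterwards. Your strain is already established and verified, and you are selecting no new deletion. At this point it develops and sporulates on MYM like its parent, with the enzyme MglA standing in for MurG. Spread your lawns on MYM, allow about a week for them to sporulate, and harvest with your usual protocol.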